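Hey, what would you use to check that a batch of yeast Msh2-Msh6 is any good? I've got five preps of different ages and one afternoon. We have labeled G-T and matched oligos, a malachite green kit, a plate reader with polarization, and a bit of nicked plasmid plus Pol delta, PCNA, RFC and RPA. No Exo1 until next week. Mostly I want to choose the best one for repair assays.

I'd use fluorescence polarization to compare G-T and matched binding, then add ATP to check release. That tests both mismatch recognition and the ATP response that repair needs, and all five preps fit on one plate.

Spin the thawed samples for 10 minutes and remeasure their concentrations. Titrate each in twofold steps from about 200 nM to 1 nM against 5 nM labeled duplex, in 25 mM HEPES pH 7.5, 100 mM salt, 5 mM MgCl2, 1 mM DTT and 0.1 mg/mL BSA. Match the storage buffer across wells and read after 15 minutes. A good prep should bind G-T in the low to tens of nanomolar range and clearly prefer it to matched DNA. If the curves look alike, add unlabeled matched competitor, since end binding can hide specificity. Then add 1 mM ATP and reread. The G-T signal should drop substantially as the protein slides off the free ends. A prep that stays bound is suspect, however tightly it binds.

If your plasmid has a mismatch with a 5' nick and a restriction readout, you can check the best two for PCNA interaction without Exo1. Pol delta restores the site by strand displacement, and Msh2-Msh6 suppresses this through PCNA, so a good prep should lower the product. Run Pol delta, PCNA, RFC and RPA for about 30 minutes, with and without roughly 1.3 Msh2-Msh6 per PCNA trimer, using enough polymerase to see product in the control. Extra PCNA should bring the product back if the loss is real suppression. This doesn't test mismatch recognition, and the ratio may need adjusting, so use it as a tiebreaker and don't reject a prep on that alone.

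I'd skip malachite green unless the plate reader lets you down, because contaminating ATPases can make a poor prep look good. The time is better spent on an SDS gel to check for intact subunits at about 1:1, since Msh6 clips easily and can still bind DNA after losing its PCNA-binding N terminus.

Pick the intact prep with the best discrimination and ATP release, favoring the larger stock if it's close. Set aside single-use aliquots, and confirm it against the runner-up when Exo1 arrives.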